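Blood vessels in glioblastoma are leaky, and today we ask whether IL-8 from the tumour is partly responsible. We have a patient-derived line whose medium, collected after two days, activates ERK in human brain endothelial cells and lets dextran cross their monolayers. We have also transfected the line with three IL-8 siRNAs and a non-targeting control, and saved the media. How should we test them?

The usual move is to transfer each medium undiluted, and that can make an excellent knockdown look useless. The likely reason is saturation. Take response = C/(C + EC50), where C is ligand concentration. Purely as arithmetic, if C is 100 times the EC50, removing 90% moves the response from 99% to 91%. Dilute both media twenty-fold, and it moves from 83% to 33%. Gro-α and VEGF may hide the loss further.

First, confirm depletion by ELISA for each siRNA. Then comes the step that matters most. Test control medium neat and at 1:5, 1:20, 1:50 and 1:100, continuing until the response falls, with knockdown medium alongside if you can spare it. For each readout, choose a dilution just below the plateau and well above baseline, and commit to it before your independent replicates.

Start near 1:20, remembering that this figure rests on one cell pairing and shifts with cell density, volume and conditioning time. Medium that is already submaximal needs no dilution. For a 12-well plate, mix 50 µL with 950 µL serum-free medium per well, treating control and knockdown identically. Warm it and completely replace the starvation medium, scaling volumes for inserts.

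Measure early. Lyse at 5 minutes for phospho-ERK, and read passage of 40 kDa FITC-dextran, at 1 mg/mL, after about an hour. Avoid long preincubations, because VE-cadherin can disperse and largely recover within 30 minutes.

Next, check that recombinant IL-8, restored to the level in diluted control medium, rescues the response. Compare with a neutralising antibody and with CXCR2 blockade, using 200 nM SB225002 added 45 minutes beforehand. If blockade beats knockdown, suspect leftover IL-8 or another CXCR2 ligand. Expect some phospho-ERK to persist.

Finally, report the dilution and any undiluted result. A contribution at your chosen dose does not prove necessity at full strength or in a patient's tumour.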